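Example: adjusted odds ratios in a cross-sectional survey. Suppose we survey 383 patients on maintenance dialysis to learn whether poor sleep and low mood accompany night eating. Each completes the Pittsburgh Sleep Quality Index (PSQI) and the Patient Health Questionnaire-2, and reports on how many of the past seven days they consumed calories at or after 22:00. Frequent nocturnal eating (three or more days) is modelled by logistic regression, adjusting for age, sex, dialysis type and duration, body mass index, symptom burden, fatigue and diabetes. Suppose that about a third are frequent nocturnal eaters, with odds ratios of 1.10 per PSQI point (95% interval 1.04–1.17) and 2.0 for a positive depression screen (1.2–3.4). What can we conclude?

Poorer sleep and a positive depression screen both accompany frequent night eating in these patients, after allowing for the listed covariates. Each PSQI point corresponds to 10% higher odds, so a five-point difference means about 1.6 times the odds. A positive screen corresponds to twice the odds, with plausible values from 1.2 to 3.4.

Could cutting the count at three days have produced these associations? If night eating were unrelated to sleep and mood, splitting it at a fixed point would not make it related. The usual cost of splitting is lost information and precision. Trying several cutoffs and keeping the best could mislead, but here there is one definition, and it gives well-populated groups of roughly 128 and 255 patients. A cutoff of two or four days would reclassify only patients at the boundary and would probably give somewhat different estimates in the same direction.

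The associations therefore stand. Because everything was measured at one time, they do not tell us whether poor sleep and low mood precede night eating or follow it.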